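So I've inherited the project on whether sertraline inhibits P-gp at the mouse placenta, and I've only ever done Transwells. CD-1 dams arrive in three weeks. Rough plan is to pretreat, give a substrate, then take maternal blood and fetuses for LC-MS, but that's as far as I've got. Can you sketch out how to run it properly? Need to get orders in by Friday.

Use paclitaxel as the substrate at E17.5, with three groups of about eight dams: vehicle, sertraline, and tariquidar as the positive control, which you need to interpret a negative. Digoxin works well in Transwells but could easily miss inhibition here. Mouse placental P-gp lies between two syncytial layers, and digoxin appears to bypass it through the gap junctions joining them, whereas bulky, lipophilic paclitaxel crosses the membranes and meets the pump.

Give sertraline at 10 mg/kg subcutaneously an hour ahead, or tariquidar at about 10 mg/kg intravenously 30 minutes ahead, with matching vehicle injections. Then give paclitaxel at 5 mg/kg slowly by tail vein. An hour later, collect terminal maternal plasma and brain, fetal plasma, placentas, and rinsed, weighed fetuses. Compare fetal-to-maternal plasma ratios, pooling each litter and treating the dam as your replicate. Paclitaxel is highly protein bound, so correct for maternal and fetal unbound fractions in each group. Maternal brain gives a second readout of inhibition, and plasma sertraline confirms exposure.

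By Friday, order sertraline hydrochloride, injectable paclitaxel, paclitaxel-d5, labelled sertraline, tariquidar, DMSO and 5% dextrose for vehicles, 30-gauge needles, EDTA tubes, heparinised capillaries, equilibrium dialysis inserts and homogeniser beads. Check that your protocol covers all three drugs and cytotoxic handling, and get the LC-MS assay started, aiming for 0.2 ng/mL in fetal plasma. Run two or three spare dams first.

This tests acute inhibition. If the question is about long-term treatment, dose daily for a week and add placental P-gp blots, since expression may change too.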